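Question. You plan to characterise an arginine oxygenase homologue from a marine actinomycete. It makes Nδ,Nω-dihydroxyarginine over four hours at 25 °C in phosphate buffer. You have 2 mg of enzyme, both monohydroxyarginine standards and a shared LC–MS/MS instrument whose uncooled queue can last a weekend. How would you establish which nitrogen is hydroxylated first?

Model answer. The products will spend hours, and possibly days, in solution before anyone measures them. A mixture's age can alter its contents, as early forms give way to later ones. Peptide–RNA delivery particles, for instance, seem to become gentler to cells after weeks of refrigeration, possibly because harmful free peptide joins the particles or sticks to the tube.

In this assay, ageing could deplete the doubly hydroxylated product. Should it lose the hydroxyl installed first, it would leave an isomer that the enzyme may never make, and we would wrongly draw two competing routes.

In a related oxygenase's assay, dihydroxyarginine decays without enzyme, probably back to monohydroxyarginine, so an apparent intermediate may come from the final product. The rate in this buffer needs checking. Book the instrument so that each time point is injected after the same short delay following quenching and protein removal. Track each isomer with diagnostic fragments verified on the standards. Rerun those supernatants, with an internal standard, after several hours, one day and seven days at room temperature, noting which species gain as dihydroxyarginine declines. Finally, inspect the earliest time points and offer each isomer as substrate. The true intermediate should appear early and be converted onward, whereas a breakdown product should lag behind dihydroxyarginine.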